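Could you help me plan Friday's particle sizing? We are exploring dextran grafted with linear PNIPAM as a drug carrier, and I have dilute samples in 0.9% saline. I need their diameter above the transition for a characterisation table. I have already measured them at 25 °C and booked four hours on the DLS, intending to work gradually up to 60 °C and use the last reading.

That last reading could mostly reflect your schedule. Uncrosslinked PNIPAM generally forms larger particles when heated slowly, and salt can keep them aggregating for hours.

Jump directly from 25 to 60 °C at 10 °C/min or faster, and take five readings after about 30 seconds. Include an equally concentrated water control, remembering that even there, waiting won't erase heating history. Tabulate diameter with actual rate, weighting, medium and elapsed hot time. Find the transition in a separate stepped run. Your graft may behave differently, so compare both programmes' endpoints in water.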